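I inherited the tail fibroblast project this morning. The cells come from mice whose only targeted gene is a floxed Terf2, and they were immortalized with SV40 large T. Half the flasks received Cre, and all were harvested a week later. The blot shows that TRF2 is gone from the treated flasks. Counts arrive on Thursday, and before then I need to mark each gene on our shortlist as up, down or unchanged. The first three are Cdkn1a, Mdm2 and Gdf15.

The natural first move is to mark all three unchanged, since large T inhibits p53. But the p53 gene remains, and a week of uncapped telomeres can probably overwhelm that restraint. I will mark them up, with Cdkn1a a likely top hit, and leave fold changes to quantitative PCR because the evidence is thin. On Thursday I will test the ranked genes for Hallmark p53 enrichment and check that all three agree, as Cdkn1a alone could mislead me. Until then, I will attribute nothing to inactive p53.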